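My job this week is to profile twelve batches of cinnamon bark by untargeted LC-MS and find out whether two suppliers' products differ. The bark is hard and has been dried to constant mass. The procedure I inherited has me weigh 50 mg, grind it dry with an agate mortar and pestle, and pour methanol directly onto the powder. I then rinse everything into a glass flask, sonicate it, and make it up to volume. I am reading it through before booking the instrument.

The step worth a moment's thought is adding solvent to the vessel I ground in. That goes wrong when steel beads have been pounding a plastic tube, since the scratched wall releases contaminants into organic solvent and these can suppress the compounds I want to see. With that equipment, I would shift the powder to a fresh tube while dry and use the weight of what I recovered.

Here, though, the grinding surfaces are agate and the flask is glass. No plastic is being abraded, so that source of contamination does not exist. Rinsing the mortar is actually useful, because it carries essentially all the weighed bark into the flask. A dry transfer and second weighing would add work and leave material behind.

I will follow the procedure as written and divide each feature's intensity by the starting dry bark mass. As always, I will clean the mortar between batches and take a blank through the whole process to account for solvent background and carryover. I can book the instrument now.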